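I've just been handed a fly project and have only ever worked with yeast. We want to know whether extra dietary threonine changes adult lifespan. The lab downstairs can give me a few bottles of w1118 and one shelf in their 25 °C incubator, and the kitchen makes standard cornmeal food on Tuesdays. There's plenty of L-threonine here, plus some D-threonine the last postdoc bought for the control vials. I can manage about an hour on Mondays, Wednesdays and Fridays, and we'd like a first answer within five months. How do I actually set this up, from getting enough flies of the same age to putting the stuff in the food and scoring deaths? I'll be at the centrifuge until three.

Five months is enough, allowing one for breeding and three for survival. Expand the stock for a generation, then let parents lay in six to eight uncrowded bottles for two days. Adults emerge from about day ten. Clear the bottles on Monday, collect on Wednesday and sort the mated flies by sex on Friday under brief CO2, borrowing a lesson from downstairs.

I'd compare plain food with 10 and 50 mM added L-threonine (1.2 and 6 g/L) as starting doses. Leave out D-threonine, which may have its own effects. Five vials of 20 flies per sex per diet makes 30 vials, about an hour's work with practice. If that's too much, start with females.

Each Tuesday, stir 50 g/L stock into food cooled to about 60 °C, equalizing added water across diets and asking the kitchen to hold back that volume. Pour 5 mL per vial, dry overnight under cloth and refrigerate.

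Keep the flies at about 60% humidity on a 12-hour light, 12-hour dark cycle, with vials sideways so fewer get stuck. Every visit, tip them onto room-temperature food without anesthesia and record deaths, censoring escapes and noting carried-over corpses to avoid double counting. Expect medians around 50 to 70 days, and run log-rank tests separately by sex. Repeat any hit while measuring food intake, since eating less can itself change lifespan.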